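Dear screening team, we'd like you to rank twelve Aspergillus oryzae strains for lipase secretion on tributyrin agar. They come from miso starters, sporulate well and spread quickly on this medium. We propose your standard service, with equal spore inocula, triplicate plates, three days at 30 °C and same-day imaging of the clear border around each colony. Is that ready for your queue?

Thanks for the details. One thing to settle is that the object being imaged will be enlarging across the very area where its activity is recorded. In that arrangement, the record gets covered from the inside as it forms, and quicker expansion leaves less of it showing.

Our camera would capture only the cleared tributyrin that the mycelium hadn't yet reached. We suspect that your most vigorous strains would rank too low, or even be reported as inactive.

On protease plates, this fungus can certainly grow over its halo, and imaging sooner may find little digestion. There, three days at 30 °C and then seven at 4 °C lets the halo emerge, because growth stops and proteolysis continues. We can't assume that your lipases work as well in the cold, so we suggest trying that schedule on a few strains first. We would outline the colonies on day three, protect the plates from drying, and photograph them during the hold. We'd look for stationary colonies, widening clearance around a known lipase producer, and no change in a blank plate. If those checks pass, we'll run all twelve on one schedule and report both colony and clearing diameters.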